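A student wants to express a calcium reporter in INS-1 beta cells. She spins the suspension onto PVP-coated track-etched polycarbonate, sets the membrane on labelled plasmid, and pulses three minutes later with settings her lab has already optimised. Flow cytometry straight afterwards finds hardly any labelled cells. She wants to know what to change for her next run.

A cell becomes labelled when the field, concentrated at a pore beneath it, opens its membrane and drives plasmid in. A gap under the cell lets current escape.

**1. Why isn't the spin enough?**

Spinning brings cells to the pores, but sealing probably requires rapid adhesion. Within minutes, INS-1 cells take up very little plasmid on bare, PVP-coated or even fibronectin-coated polycarbonate.

**2. What should she change?**

She should coat the membrane with about 12 nm of alumina by atomic layer deposition at 90 °C. She should then run both surfaces with identical pulses and her three-minute delay, expecting far more labelled cells on alumina. Before raising the voltage, she should watch spare membranes over five hours, since clumping suggests poor adhesion.

**3. How will she know it worked?**

She should measure the label immediately, reseed a known number, and record expression and absolute counts at 48 hours, including untreated and plasmid-free pulsed controls. Viability stains miss detached cells. The evidence covers one line and the sealing explanation is inferred, so her pilot must establish the efficiency.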